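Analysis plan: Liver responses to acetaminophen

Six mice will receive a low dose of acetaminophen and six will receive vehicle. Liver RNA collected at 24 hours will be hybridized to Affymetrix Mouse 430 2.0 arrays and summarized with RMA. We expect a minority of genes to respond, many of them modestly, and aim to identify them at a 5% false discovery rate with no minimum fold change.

Testing will wait for a check on intensity-dependent skew, which can survive RMA and account for most of a list selected on significance alone.

We will drop control probe sets and define a reference, r, as each row's mean log2 value, trimmed by 25% at both ends. For each array's values, x, we will plot M = x − r against A = (x + r)/2, and make the equivalent plot between treatment means.

Should the trends curve, we will select one shared set of about 5,000 probe sets whose within-array ranks vary least among the mice. Each array will receive its own lowess fit, f(A), of M on that set, with span 0.25. All its values will then become x − f(A).

We will compare replicate variance, known responders and hit lists between versions. Our bet is that any vanishing hits are artifacts, though we will take the important ones to qPCR with external standards before writing them off. Curved plots will make the corrected matrix our primary analysis, and flat plots will leave RMA in that role.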